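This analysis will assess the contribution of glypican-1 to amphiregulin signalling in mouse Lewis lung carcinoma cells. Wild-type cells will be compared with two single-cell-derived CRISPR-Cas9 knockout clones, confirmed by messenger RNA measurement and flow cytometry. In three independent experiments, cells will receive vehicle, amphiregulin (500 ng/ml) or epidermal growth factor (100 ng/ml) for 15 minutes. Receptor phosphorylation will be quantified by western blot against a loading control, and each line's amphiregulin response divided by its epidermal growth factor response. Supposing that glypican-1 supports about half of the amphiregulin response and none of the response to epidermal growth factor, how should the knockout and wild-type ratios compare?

Because each knockout line descends from one cell, it could carry an off-target edit or an inherited difference in signalling. Most such differences, including altered receptor abundance or phosphatase activity, would affect both ligands and largely cancel in the ratio. To mimic glypican-1 loss, an unrelated change would have to weaken amphiregulin signalling selectively, and by a similar amount in two separately derived clones. That is unlikely, so agreement between the clones will be attributed to loss of glypican-1.

For each line, the vehicle signal will be subtracted from the loading-normalised phosphorylation values before the ratio is calculated. Each clone will be compared separately with the wild type from the same experiment.

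Both knockout ratios should be about half the wild-type ratio. For example, a wild-type value of 0.8 would fall to roughly 0.4, with the epidermal growth factor response essentially preserved. This will be read as glypican-1 supporting about half of amphiregulin-induced receptor phosphorylation at this dose and time, with the remainder proceeding without it.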